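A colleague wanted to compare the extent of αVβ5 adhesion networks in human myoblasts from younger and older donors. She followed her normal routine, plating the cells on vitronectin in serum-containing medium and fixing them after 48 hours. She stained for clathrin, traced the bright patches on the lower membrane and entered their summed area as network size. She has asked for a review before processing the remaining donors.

These tracings measure clathrin structures, and large networks may not have formed yet. In mouse C2C12 cells, networks need around ten days on vitronectin but just one to three on fibrillar collagen I, and most of their area has no clathrin.

Human cells may differ, so she should first plate on thin, polymerized collagen I and on vitronectin, then score the fraction of cells with networks at 24, 48 and 72 hours. She should trace networks by αV together with stonin1 and keep clathrin area as a separate result.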